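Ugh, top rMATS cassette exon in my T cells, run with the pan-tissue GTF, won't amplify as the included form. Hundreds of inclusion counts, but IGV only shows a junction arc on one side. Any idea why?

My bet is that it's an alternative first or last exon in your T cells. The pan-tissue GTF can supply a cassette structure from another tissue, and rMATS adds the two inclusion junctions together, so one alone can give hundreds of counts. Even a tiny P value only says that the counts changed, not that both forms exist. Primers in the flanking exons would then have no included form to amplify.

Check the arc and coverage in IGV, minding the strand and setting the minimum junction coverage to 1:

- If it joins only the downstream exon, suspect an alternative promoter. Look for a T cell CAGE peak in FANTOM5 and confirm with 5' RACE.
- If it joins only the upstream exon, suspect a terminal exon. Look for coverage running on to a PolyASite entry and confirm with 3' RACE.
- If neither fits, check for retained intron on the bare side, or mismapping if the reads have low mapping quality or many mismatches.

For the next PCR, put one primer inside the exon and the other in the flank it joins. Run the same test on the bare side, with a no-RT control. If only the supported side amplifies, quantify that junction by qPCR, since the isoform change could still be real.

Before ordering primers for other hits, rerun with --individual-counts in a recent rMATS and require about ten reads on each inclusion junction in the higher-inclusion group, and on the skipping junction in the other. You can also rerun the same BAMs with a GTF limited to isoforms supported in either condition. Check hits unique to the pan-tissue run closely, though many may be real.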